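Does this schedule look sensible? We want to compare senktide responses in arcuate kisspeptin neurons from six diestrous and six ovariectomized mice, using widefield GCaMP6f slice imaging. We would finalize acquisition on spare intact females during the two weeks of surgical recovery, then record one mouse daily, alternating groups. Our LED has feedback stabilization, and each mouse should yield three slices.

Drift between days should matter little, since your light source is stabilized and the groups alternate.

My concern is that the settings get frozen before one group has ever been seen. A living sensor reports its surroundings as well as its own abundance, so an intervention can move the baseline and use up the range reserved for responses. Your ovariectomized slices could have their peaks cut off, understating the effect of surgery in all six replicates.

Expect those slices to be several times brighter at rest, even with a constitutive promoter and no extra spontaneous events. They also respond more strongly to senktide.

Operate on spare mice too, and schedule a pilot of both groups after recovery, using your highest senktide dose. If one setting won't serve, keep exposure and gain constant and match baseline histograms with the LED, starting with the 90th percentile below about 30% of camera range. Log the delivered power, and begin the twelve recording days only when both groups' peaks stay on scale.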